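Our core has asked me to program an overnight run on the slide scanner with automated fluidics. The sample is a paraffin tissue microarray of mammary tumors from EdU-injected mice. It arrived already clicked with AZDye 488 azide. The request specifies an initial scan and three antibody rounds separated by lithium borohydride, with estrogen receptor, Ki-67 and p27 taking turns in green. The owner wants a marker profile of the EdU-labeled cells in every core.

Clicked AZDye 488 survives repeated borohydride treatments that erase similar dyes from antibodies. Having a pump deliver the reagent gives me no reason to expect otherwise. If I run this request, EdU will reappear in the later green scans, and the software will call labeled nuclei positive for all three nuclear markers. Agreement across cores would only make the error more persuasive.

Because this slide is already clicked, I have to reserve green for the whole run. I will move the three antibodies to a bleachable far-red dye, one per round. If one is available only in green, I need an unclicked section, where I can image that antibody, bleach it, verify its removal and click afterward. Borohydride exposure does not spoil a later click.

I will also program a scan after each bleach, at the following round's exposure, and run a neighboring section without the antibodies to see how many EdU nuclei cross the thresholds anyway. The evidence for persistence is only qualitative, so I have no standard correction factor to lean on.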